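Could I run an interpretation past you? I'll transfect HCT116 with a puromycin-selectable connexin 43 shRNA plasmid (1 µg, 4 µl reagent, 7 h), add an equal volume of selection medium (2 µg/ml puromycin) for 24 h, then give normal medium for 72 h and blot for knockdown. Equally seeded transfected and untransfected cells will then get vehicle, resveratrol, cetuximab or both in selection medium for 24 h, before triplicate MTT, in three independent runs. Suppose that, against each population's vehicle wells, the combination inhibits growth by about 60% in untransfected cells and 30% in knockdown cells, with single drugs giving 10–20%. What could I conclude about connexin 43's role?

I'll start by following the puromycin. Both populations receive their drugs in selection medium, but only one has a resistance gene. Roughly 1–2 µg/ml usually kills HCT116 within two or three days, and translation is impaired within hours. After 24 hours at 2 µg/ml, I'd expect the untransfected wells to have lost a substantial part of their MTT signal, perhaps half or more. That rivals or exceeds the 30-point difference being interpreted.

Would dividing by each population's vehicle wells remove this? It would only if puromycin and the drugs acted independently. Two drugs giving 10–20% inhibition each should together give about 19–36%, so the knockdown cells' 30% is ordinary independent action. The unusual figure is the 60%, and it comes from the cells receiving a third toxic agent. Blocking translation depletes short-lived survival proteins, which could readily make a mild combination lethal.

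I also wonder whether transfection and selection change sensitivity. Acute reagent stress should largely fade during 72 hours of recovery, so I rank it much lower. However, selection is diluted to 1 µg/ml and lasts only a day, after which roughly three doublings dilute the plasmid. The knockdown population may therefore include puromycin-sensitive cells too, even with a convincing blot.

So I couldn't conclude that connexin 43 contributes to the combination's effect, because puromycin resistance alone could produce this pattern. I'd run the drug treatment without puromycin in any well, and compare the knockdown with a non-targeting shRNA in the same backbone, selected and rested identically. If the gap persisted, and a second shRNA reproduced it or shRNA-resistant connexin 43 reversed it, I'd accept a role for the protein.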